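A score can separate groups because something incidental feeds into it.

Antibody coating of gut bacteria is scored by sequencing coated and uncoated fractions. Unequal sequencing depth can shift the score even after read counts are equalised, possibly because error filtering has already removed rare variants from the shallower sample.

In mice learning to blink at a cue, a lenient detector also counts small random twitches. These make up more of a weak learner's record, so its timing looks poor even when its learned blinks are punctual.

**Exercise**

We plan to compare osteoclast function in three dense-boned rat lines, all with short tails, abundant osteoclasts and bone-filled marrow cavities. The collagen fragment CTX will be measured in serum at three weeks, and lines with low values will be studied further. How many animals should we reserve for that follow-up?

**Solution**

The screen compares totals from unequal populations, and numbers can conceal weak individual performance. Like depth or twitches, osteoclast abundance probably enters the score. Mice whose osteoclasts barely resorb can have high CTX, so suspect that this screen would discard defective rat lines. Dividing by the osteoclast marker TRAcP 5b is unsafe, because the defect may impair its secretion too.

Reserve animals from every line, starting with six mutants and six normal littermates. Grow osteoclasts from spleen in both, piloting the conditions for rats, and divide the area resorbed on bone slices by osteoclast counts from parallel wells. Let that result decide which lines are defective.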